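An effect can vanish from your data because the reference moved with it. Users imaging early worm embryos, for example, may divide a protein's spindle signal by that of injected dextran. Once the nuclear envelope breaks down, dextran also concentrates around the spindle. Nobody knows why, but the ratio can flatten real enrichment.

Users measuring DNA breaks face a related problem. The inhibitors added to stall repair can themselves increase breakage in differentiated airway cultures, whose extra sensitivity is unexplained. A test chemical then has to stand out against an elevated control. These cases have no known mechanism in common, but each control mimics the sought result.

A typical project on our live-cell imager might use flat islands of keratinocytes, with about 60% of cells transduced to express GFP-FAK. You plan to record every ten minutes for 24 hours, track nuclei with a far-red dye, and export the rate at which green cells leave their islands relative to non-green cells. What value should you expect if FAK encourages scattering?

That export takes its reference from cells touching the treated ones. If a treatment spills over, the denominator rises with the numerator and may overtake it. Non-green cells would then track the response as dextran does, and raise the floor as the inhibitors do. You could obtain a value of one, or well below one, despite increased scattering.

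In squamous carcinoma spheroids, detachment and weakened E-cadherin after GFP-FAK transfection appear mainly in negative cells. This rests mostly on qualitative images, so treat it as a possibility to test in keratinocytes.

Because responsive negatives can make a promoter of scattering look like an inhibitor, please book additional wells. No change of dye or threshold will supply unexposed cells. Seed GFP-only cultures with matching island size and transduction efficiency, and image them identically. Export detached and total counts, then calculate the difference in detached fraction between test and control wells for the whole population, the positives and the negatives. Use the within-well comparison only if the negatives demonstrably match those in the control wells.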